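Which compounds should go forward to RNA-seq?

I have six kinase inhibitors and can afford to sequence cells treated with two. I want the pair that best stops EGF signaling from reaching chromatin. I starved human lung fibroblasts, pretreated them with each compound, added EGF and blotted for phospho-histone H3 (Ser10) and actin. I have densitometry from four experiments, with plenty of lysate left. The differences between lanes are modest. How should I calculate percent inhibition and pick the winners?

Your bands arise when an antibody recognizes phosphoserine 10 together with its neighboring residues. Many such antibodies lose binding if lysine 9 is dimethylated. In starved fibroblasts, the detectable EGF response lies on those dimethylated tails, as H3K9me2S10ph, so your present ranking could be mostly noise. Remeasure before choosing.

1. Get an H3K9me2S10ph antibody. Test it and your current antibody on nitrocellulose spotted with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Add phosphorylated K9me3 and acetylated versions if available. The new antibody should bind only its target.
2. Check that your samples suit the question. Aim for about 24 hours of starvation, then 750 pM EGF for 30 minutes. Confirm matching cell cycle profiles, because a compound that changes the mitotic fraction will also change the dual mark.
3. Run parallel blots for the dual mark, conventional S10ph and total H3. Block with BSA and find each antibody's linear range. Loss of K9me2 is no substitute, since that pool is too large to shift measurably.
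4. Divide each band by its loading control, using actin for whole lysates or total H3 for acid extracts. Divide again by the mean normalized vehicle value to get fold change, F. Keep each antibody's results separate.
5. Include SB747651A pretreatment (5 µM, two hours), which should prevent induction. Set replicate numbers from pilot variability, as four may be too few.
6. Once EGF alone gives a clear rise, calculate percent inhibition as 100 × (F with EGF − F with EGF and compound) / (F with EGF − 1). Rank on the dual mark, allowing for uncertainty.

Findings differ among laboratories, so first use your vehicle and EGF lysates to check which mark responds in your cells. If the blots remain ambiguous, mass spectrometry can quantify each combination.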